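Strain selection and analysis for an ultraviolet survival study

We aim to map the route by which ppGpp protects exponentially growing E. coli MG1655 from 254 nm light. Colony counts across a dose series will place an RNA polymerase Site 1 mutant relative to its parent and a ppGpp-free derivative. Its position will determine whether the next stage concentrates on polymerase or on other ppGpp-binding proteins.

A mutant's survival curve reflects the particular substitutions as well as the site's importance. The conventional Site 1 allele is only moderately sensitive, as would be expected if it retained some ppGpp binding. In contrast, β′ K615A I619A D622A Q623A (KIDQ) almost reaches the ppGpp-free strain, falling slightly short at low doses. We will therefore interpret a mild curve only after confirming lost binding against wild-type enzyme, and check that KIDQ adds no sensitivity without ppGpp. Our panel will be the parent, KIDQ with intact ω, the relA spoT deletion and the combined mutant.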